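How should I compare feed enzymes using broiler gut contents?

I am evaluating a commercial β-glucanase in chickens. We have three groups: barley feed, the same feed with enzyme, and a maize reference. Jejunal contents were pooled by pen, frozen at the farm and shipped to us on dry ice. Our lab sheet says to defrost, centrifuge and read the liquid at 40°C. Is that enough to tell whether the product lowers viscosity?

Best answer: Add a second reading after heating at 80°C for 10 minutes, and do it for all three groups. Barley β-glucan can lose almost all its apparent thickening after a freeze and thaw, probably because it clumps and stays undissolved. Your birds without enzyme could then look as thin as the treated ones, making a good product seem useless.

Spin the mixed, defrosted contents for 10 minutes at 12,000 × g. Set aside some supernatant unheated, and heat the rest tightly capped. Mix, cool and read both at your usual 40°C with one shear rate. Pick a cone that can cope with a hundredfold rise or more.

Show both readings, but judge the enzyme by the difference between the heated barley groups, using log values for the statistics. The maize reference needs heating because background viscosity rises as well.

The evidence is limited and comes from pigs, so check a few chicken samples fresh and again after storage, with and without heat. Until then, don't equate heated values with viscosity in the bird.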